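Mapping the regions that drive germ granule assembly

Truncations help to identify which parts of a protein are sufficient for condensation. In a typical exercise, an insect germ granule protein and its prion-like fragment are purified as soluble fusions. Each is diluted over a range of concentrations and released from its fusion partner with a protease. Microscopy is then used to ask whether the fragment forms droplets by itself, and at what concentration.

Most people would inspect the wells once digestion ends. However, a weakly interacting fragment may need another 10–12 hours to condense, so an empty field at one or two hours cannot show that a concentration is below threshold. Instead, seal the reactions on adding protease, leave them at a steady temperature for 12 hours or more, and score fragment and parent at the same late time. Delays vary, and this guideline has a narrow experimental basis. Look again after a full day, and prolong the incubation if lower concentrations have developed droplets.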